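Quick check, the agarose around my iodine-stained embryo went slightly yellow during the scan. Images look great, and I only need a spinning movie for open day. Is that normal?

Yes, that's normal. Some iodine diffuses out of the embryo and tints the agarose, and since your images look great, there's no need to rescan.

For the movie, load the stack into a volume renderer such as 3D Slicer or Drishti and raise the lower opacity threshold until the agarose disappears. Crop away the tube, then export one full turn. Using 360 frames at 30 frames per second gives a smooth 12 second spin, which you can save as an MP4 and leave looping.

If you're keeping the embryo, peel off the agarose and return it to your usual storage solution. The stain will fade, but you can restain it for another scan.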